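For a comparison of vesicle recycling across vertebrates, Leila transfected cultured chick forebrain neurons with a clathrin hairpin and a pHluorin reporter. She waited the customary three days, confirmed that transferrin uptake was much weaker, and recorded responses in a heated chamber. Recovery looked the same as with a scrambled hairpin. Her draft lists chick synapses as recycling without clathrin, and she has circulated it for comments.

Hold that classification until retrieval has been measured across a range of known clathrin levels, reaching about a tenth of normal or less. The transferrin result shows that the hairpin works, but it cannot show that enough protein is gone to affect synapses.

Mouse hippocampal neurons illustrate the difficulty. A quarter of their clathrin supports almost normal retrieval despite poor transferrin uptake, while an eighth leaves retrieval severalfold slower. This holds at physiological temperature too, so the heated chamber does not settle the matter.

First, and most importantly, Leila should extend or strengthen the knockdown. Once loss approaches 70%, she should sample every day, since the decline in function can be abrupt.

Second, she should stain for clathrin at each point, subtract background, and divide the signal in transfected somata by that in untransfected neighbors. That value should define her endpoint, because three days will not mean the same depletion in every culture.

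Third, she should run both functional assays at those times. Converting traces to (F − baseline)/(peak − baseline) allows for smaller responses. Initial slopes, in percent per second, remain usable where decay is too slight for a time constant.

Fourth, she should plot uptake and retrieval against residual protein and compare species along that axis. An apparent evolutionary difference could be a difference in knockdown. If retrieval never declines, the draft should name the depletion tolerated and claim no more.

Fifth, any block needs rescue by hairpin-resistant wild-type clathrin, unchanged levels of other endocytic proteins, and quenching by external acid to show that the reporter remains exposed.

Even then, prolonged depletion may have indirect effects, and this imaging cannot resolve ultrafast events or the step that fails. The literature is divided, and the mouse thresholds may not transfer, so she must check them in chick cells.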